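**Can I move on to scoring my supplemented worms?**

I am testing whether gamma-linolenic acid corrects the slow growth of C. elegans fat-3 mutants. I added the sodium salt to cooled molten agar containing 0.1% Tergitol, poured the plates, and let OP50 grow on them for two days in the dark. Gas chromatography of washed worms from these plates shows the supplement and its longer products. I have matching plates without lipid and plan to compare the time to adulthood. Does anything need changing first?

**Best answer**

A feeding experiment only tests a lipid if that lipid reaches the worm, and chemical form can affect whether it does. The concern arises when a fatty acid is stirred into bacteria immediately before seeding. Given that way, free arachidonic acid can fail where its methyl ester rescues. A sodium salt may fail too, since it becomes the same species as the free acid in buffer. For that procedure I would recommend the ester.

You, however, cast the salt into agar with detergent and grew the bacteria on it. That is a separate, established method, and your chromatography confirms that it delivered the lipid. Keep your reagent and go ahead.

Put synchronized larvae on the supplemented and matching plates, include wild type on both, and hold them all at one temperature. Record the time to adulthood blind to treatment, and repeat with independent batches of plates. Faster development in supplemented mutants can be read as rescue in the usual way, whether gamma-linolenic acid acts directly or through something the worms make from it.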